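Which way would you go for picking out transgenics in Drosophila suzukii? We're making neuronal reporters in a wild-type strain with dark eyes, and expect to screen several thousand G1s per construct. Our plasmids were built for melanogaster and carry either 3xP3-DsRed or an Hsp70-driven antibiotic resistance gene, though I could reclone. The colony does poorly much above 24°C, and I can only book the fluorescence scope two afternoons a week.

I'd use drug selection, preferably G418 with nptII, provided it passes a pilot in your strain. Dark eyes mask 3xP3-DsRed, and its neural expression could confuse your reporters. In melanogaster at 25°C, basal Hsp70 activity can be enough for G418, puromycin or blasticidin, but hygromycin, or blasticidin at a weakly expressing site, can need repeated 37°C heat shocks. Your colony may not tolerate those, so reclone if your marker is hygromycin. You'll need to confirm that basal expression is enough in suzukii at your cooler temperature.

1. Run a wild-type kill curve at 22 to 23°C. Test a quarter to four times the melanogaster dose, roughly 350 µg/mL for G418, 250 to 500 for puromycin, or 25 to 45 for blasticidin. Choose the lowest dose giving no adults.
2. Add a body-wide marker, such as polyubiquitin-DsRed, to your first construct. This lets you find carriers independently and check that they survive the drug without heat shock.
3. Raise injected G0s on plain food, outcross them in small pools, and let them lay on drug food for two or three days per vial. Keep a plain brood from each pool as insurance.
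4. Confirm survivors by PCR after breeding, and keep several independent lines, since expression varies with insertion site.

Skip live yeast, which lets larvae avoid the drug, and add a folded paper strip for pupation.

If carriers survive poorly, switch to polyubiquitin fluorescence, which is established in suzukii and visible despite dark eyes. Choose a colour your reporter doesn't use and screen larvae in batches. I'd also start there if you only need one or two constructs.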